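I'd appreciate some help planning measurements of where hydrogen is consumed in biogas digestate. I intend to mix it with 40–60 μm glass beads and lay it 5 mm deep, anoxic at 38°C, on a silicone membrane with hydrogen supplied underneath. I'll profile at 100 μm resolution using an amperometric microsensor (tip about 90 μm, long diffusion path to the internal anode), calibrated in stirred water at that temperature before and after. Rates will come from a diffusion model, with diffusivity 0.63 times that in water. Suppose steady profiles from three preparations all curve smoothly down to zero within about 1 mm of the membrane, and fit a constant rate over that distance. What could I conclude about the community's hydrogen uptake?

Those profiles would indicate that the community consumes all the incoming hydrogen within about 1 mm, at a rate nearly independent of concentration.

The sensor itself consumes hydrogen, so it could read low in a stagnant bed after calibration in stirred water. That would require diffusion outside the tip to be a substantial part of the total resistance. Your long internal path puts most of the resistance inside the sensor, so the error should be small, probably a few percent. In a uniform bed it would also scale readings proportionally, which could neither create the curvature nor move the depth at which hydrogen runs out.

Your reading therefore holds. Uptake is approximately zero order, suggesting saturation over most of the measured range. The rate per volume of pore liquid is about 2DC₀/L², where D is your diffusivity, C₀ is the concentration at the membrane and L is the penetration depth. Multiply by porosity for the rate per bed volume. The upper 4 mm receives essentially none of the supplied hydrogen, so uptake across the whole bed is diffusion limited.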